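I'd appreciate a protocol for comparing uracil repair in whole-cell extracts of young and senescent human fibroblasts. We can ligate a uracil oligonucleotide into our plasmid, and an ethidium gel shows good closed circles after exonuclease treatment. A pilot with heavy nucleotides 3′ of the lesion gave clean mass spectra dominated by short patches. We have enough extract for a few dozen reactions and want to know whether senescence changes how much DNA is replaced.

Spend some of that extract on comparing DNA topologies. Your ligated circles are relaxed, which can make patches look much shorter than an extract is able to produce. The effect is large in frog egg extract and seems modest in human extract, but the evidence is too sparse to predict your cells' behavior.

First, prepare your current downstream sequence and at least one with lower GC content. Sequence matters in human extracts too. Build ¹³C/¹⁵N nucleotides into the lesion strand, so that endogenous dNTPs cannot dilute the label, and make separate 5′- and 3′-labeled substrates. Upstream excision may well be absent here, but downstream labels cannot establish that.

Second, divide each cleaned ligation in two. Incubate one portion with DNA gyrase and ATP at 37°C for about three hours, and mock-treat the other. Recover both by phenol extraction and precipitation. Confirm supercoiling on a gel with chloroquine or no intercalator, because your ethidium gel barely distinguishes the two closed forms.

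Third, run both forms in both extracts together, beginning around 150 nM plasmid and 1.5 µg/µl protein. Do not incise the lesion beforehand, as this can inflate single-nucleotide repair. Sample over about an hour to confirm completion. Repeat at another protein concentration, since concentration alone could mimic a senescence effect.

Fourth, cut out the labeled fragment for negative-ion electrospray. Calculate mass as charge × (m/z + 1.008), allowing +14 Da for U becoming T and about −15 Da per fully labeled purine replaced. Express each peak height as a fraction of all repair product heights, and score fully unlabeled products as minimum lengths.

Finally, compare young and senescent extracts only at matched topology, sequence and concentration, and state all three. If you run short and test only relaxed plasmid, confine your conclusion to relaxed DNA.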